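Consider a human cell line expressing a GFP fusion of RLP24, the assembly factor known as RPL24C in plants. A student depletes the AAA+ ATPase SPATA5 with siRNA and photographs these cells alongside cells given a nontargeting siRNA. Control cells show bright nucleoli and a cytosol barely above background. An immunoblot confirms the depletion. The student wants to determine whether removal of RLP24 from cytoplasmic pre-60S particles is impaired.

The tagged substrate is a suitable reporter for this question. It becomes misleading when much of it is in the cytosol to begin with, as happens with RPL24C-YFP in Arabidopsis roots, because a loss of free protein can then outweigh a gain in bound protein. These control cells have almost no cytosolic signal, so there is no large pool to conceal retention. Protein that leaves the nucleus on a particle and fails to return will stand out.

Proceed with the ordinary analysis. Use unsaturated images acquired at identical settings, outline the cytosol of each cell, and subtract the mean intensity of a cell-free region from the cytosolic mean. Compare depleted and control cells across independent transfections, judging the difference against variation among controls. The ratio (cytosol − background)/(nucleus − background) can accompany this value, although nuclear dimming alone will also increase it.

A reproducible cytosolic gain supports impaired RLP24 release. To establish directly that the accumulated protein is particle-bound, examine cytosolic 60S fractions from a sucrose gradient. The existing cell line serves for both measurements.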